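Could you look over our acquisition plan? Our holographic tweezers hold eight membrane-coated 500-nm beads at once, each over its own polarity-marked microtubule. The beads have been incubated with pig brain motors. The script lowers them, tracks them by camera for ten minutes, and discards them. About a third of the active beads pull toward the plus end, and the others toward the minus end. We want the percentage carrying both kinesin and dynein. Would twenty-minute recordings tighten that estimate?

Spend the extra time on setting the same beads down again. Each trap presents only a small patch of its bead to the microtubule, and that patch probably changes little during a recording. Longer traces mostly repeat one observation, however many traps you run.

Change the script to allow about 45 seconds for activity and record several stalls. Then raise the array clear of the surface, blank the laser briefly so the beads tumble, recapture them, and return each to its own microtubule. Track them throughout, and drop any whose identity becomes uncertain. Call a bead "both" once it has stalled clearly each way.

Your number of trials, n, is the number of active placements. Assuming similar beads and independent placements, you miss a motor with probability pⁿ + (1−p)ⁿ, where p is the chance of a plus-end placement. With p near one third, eight placements bring this below 5%.

Check the reversal rate on your own instrument first. If every bead carries both motors, 2p(1−p), or a little under half, should switch at the first retest.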